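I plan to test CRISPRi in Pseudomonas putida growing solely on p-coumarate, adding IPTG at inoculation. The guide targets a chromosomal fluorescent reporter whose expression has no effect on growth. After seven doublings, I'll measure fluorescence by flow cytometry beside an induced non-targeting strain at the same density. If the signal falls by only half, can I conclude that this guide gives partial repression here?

Leftover fluorescent protein is the first thing most people would suspect, but seven doublings dilute it to a few per cent, even allowing for the delay before repression begins.

A weak effect measured after prolonged growth also raises the possibility that the most affected cells have been displaced. Phage-defence plasmids, for example, can emerge from cloning inactivated, possibly because intact ones hurt their host. Displacement may also be why CRISPRi against a gene needed for the sole carbon source can work better when started in early exponential phase than at inoculation.

For that to happen, though, weaker repression of the target must bring a growth advantage. Your reporter offers none, since dim cells use p-coumarate as well as bright ones. Keep adding IPTG at inoculation, subtract autofluorescence as usual, and report a halved signal as roughly 50% knockdown under these conditions.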